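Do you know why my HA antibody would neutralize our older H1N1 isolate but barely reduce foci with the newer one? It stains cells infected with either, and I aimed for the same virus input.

Most likely the newer isolate has a substitution or added glycan in or near the epitope. Staining can survive a large affinity loss because it usually uses saturating antibody. Titrate the antibody on unfixed cells infected with each virus, and sequence HA from both working stocks. A shifted binding curve points to drift.

If binding matches, check the actual input, since excess virus or noninfectious particles can mask neutralization. Back-titrate both, aim for 50 to 100 foci per well, and repeat side by side up to 100 μg/ml with antibody in the overlay.

If the gap persists, the newer virus may have higher receptor avidity or, for a stem antibody, different fusion stability. Include a broad neutralizer such as CR9114, because equal activity against both viruses would argue for escape specific to your antibody.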